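Leaf injection is meant to show which pectate lyases, enzymes that digest plant cell walls, soften tissue best. Their preferred acidities vary widely, so a capable enzyme can look almost inert when all are injected in one buffer.

Benchmarking stem-cell-derived lung cells against donor cells has a similar weakness. The supporting fibroblasts that donor cells need make the derived cells lose identity markers, so identical culture understates their resemblance. In both cases, equal treatment handicaps one candidate.

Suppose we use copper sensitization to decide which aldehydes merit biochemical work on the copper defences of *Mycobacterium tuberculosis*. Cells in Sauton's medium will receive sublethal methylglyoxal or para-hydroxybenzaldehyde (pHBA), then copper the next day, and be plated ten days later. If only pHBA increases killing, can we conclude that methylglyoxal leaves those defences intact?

These compounds also share a setting that may suit only one: the day's delay corresponds to the buffer or the fibroblasts. Here the effect actually reverses, for unproven reasons, so we would wrongly dismiss methylglyoxal. It protects when given beforehand but sensitizes when given with copper, whereas pHBA sensitizes beforehand and appears protective when simultaneous.

1. Add 1.2 mM pHBA 24 hours before copper.
2. Add fresh methylglyoxal with copper, at a dose harmless alone.
3. Use several copper doses around 30 µM, with untreated, copper-only and aldehyde-only controls for each schedule.
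4. Plate after ten days at 37°C, and record each result with its timing.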